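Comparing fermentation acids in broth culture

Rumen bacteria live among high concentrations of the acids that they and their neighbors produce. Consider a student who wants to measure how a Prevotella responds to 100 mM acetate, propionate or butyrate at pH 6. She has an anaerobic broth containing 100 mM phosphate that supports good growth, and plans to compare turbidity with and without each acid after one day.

Good growth in buffer alone does not establish that the buffer is inert, because it may sharply increase, or even invert, an acid's effect. Grow every acid treatment and an acid-free control at 0, 10, 50 and 100 mM phosphate, all starting at pH 6. Divide each blank-corrected turbidity by its own buffer level's control. Shifting ratios suggest an interaction, although final pH must be checked for drift. Adopt the weakest buffer holding pH within about 0.3 units, and verify agreement at adjacent levels. Evidence is too limited to declare any concentration universally safe.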